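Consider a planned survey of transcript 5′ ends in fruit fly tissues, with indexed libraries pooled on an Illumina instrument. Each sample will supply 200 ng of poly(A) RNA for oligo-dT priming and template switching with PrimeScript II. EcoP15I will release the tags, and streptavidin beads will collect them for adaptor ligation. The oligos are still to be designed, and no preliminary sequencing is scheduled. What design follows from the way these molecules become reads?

**1. Follow a wanted molecule.** Reverse transcriptase extends the oligo-dT primer to the RNA's 5′ end and continues onto the template-switching oligo (TSO). The cDNA thus has primer sequence at one end and TSO sequence at the other. EcoP15I cuts off a short tag attached to the TSO. Considering only this molecule, one would biotinylate the TSO alone.

**2. Account for the other products.** An unmodified oligo-dT primer should be expected to give byproducts containing its own sequence, and 5′ biotin-TEG on it suppresses them. This premise is a bench observation whose mechanism is unproven. With a fixed read total, each byproduct read displaces another read, whichever sequencer is used. Both oligos should therefore carry 5′ biotin-TEG, kept through reverse transcription and the first PCR.

**3. Restore end selection.** With both ends labeled, poly(A)-end fragments can also bind streptavidin. The TSO therefore needs a handle of its own, from which the final PCR can select 5′ tags.

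**4. Specify the oligos.** The primer contains an EcoP15I site and a 20-base oligo-dT stretch. The DNA/RNA TSO contains its handle, an EcoP15I site and three 3′ riboguanosines.

**5. Make the cDNA.** Incubate the RNA (more than 100 ng) with PrimeScript II and both oligos at 1.2 µM each, in 10 µl, for 60 minutes at 42°C. Hydrolyze the RNA. Run three PCR cycles with the modified oligo-dT primer and a TSO-matching biotin-TEG primer, both at 0.3 µM.

**6. Recover the tags.** Purify, then cut with 10 units of EcoP15I in 50 µl for 16 hours at 37°C. Bind to streptavidin and ligate 100 pmol of Illumina-compatible adaptor with a degenerate two-base 5′ overhang. Amplify for twelve cycles between that adaptor and the TSO handle.

**7. Select and read.** The expected length is the tag plus both complete adaptors, including indexes. Gel-purify that product and sequence 25 bases from the ligated adaptor.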